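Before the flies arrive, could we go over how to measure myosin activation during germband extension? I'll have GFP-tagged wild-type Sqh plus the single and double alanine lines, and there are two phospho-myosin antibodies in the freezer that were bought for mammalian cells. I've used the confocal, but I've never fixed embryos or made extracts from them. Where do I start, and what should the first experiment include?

Start with live imaging of wild-type Sqh-GFP, since cortical recruitment is the usual proxy for activation and needs no antibody. Collect for an hour on yeasted apple juice plates at 25°C, age about two and a half hours, dechorionate in 50% bleach for two minutes and rinse. Mount late cellularizing embryos in halocarbon oil on a gas-permeable membrane. Take shallow apical stacks of ventrolateral ectoderm every 15 to 30 seconds, and compare intensity at vertical and horizontal junctions.

Then add the mutants at identical settings. Check whether they retain endogenous Sqh, which can mask defects and recruit mutant protein into filaments.

The antibodies may work, since mammalian Thr18 and Ser19 correspond to Sqh Thr20 and Ser21, but check whether each is sold for mono- or diphosphorylation. Test by western first. Crush about 30 stage 7 to 8 embryos per lane directly in hot sample buffer, including all the tagged lines and untagged flies, and blot for GFP too. Sqh-GFP runs near 47 kDa and endogenous Sqh near 20. The tagged phospho-band should vanish in the double mutant, and both should vanish on a phosphatase-treated duplicate membrane.

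The diphospho antibody Cell Signaling #3674 also detects mammalian S19A phosphorylated only at Thr18 on blots, so your S21A may give a band, though flies could differ. If so, check that it runs as monophosphorylated on a Phos-tag gel beside wild-type Sqh-GFP.

If either antibody passes, try fixing for 20 minutes in 4% formaldehyde with heptane, then hand-peeling, because methanol harms GFP. Validate staining separately, since a mutant that blots may barely stain. Phospho-staining is temperamental, so fall back on imaging plus westerns. You can practice staging on any spare flies now.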